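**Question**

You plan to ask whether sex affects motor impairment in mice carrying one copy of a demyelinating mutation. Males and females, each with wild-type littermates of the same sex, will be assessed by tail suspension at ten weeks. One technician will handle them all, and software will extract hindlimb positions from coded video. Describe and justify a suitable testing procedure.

**Model answer**

Observer bias is the familiar objection to posture tests, but automated measurement of coded video answers it.

The open choice is when to stop observing a mild condition. If an effect develops slowly, groups that truly differ will agree at an early endpoint. Cancer cells with quite different carboplatin resistance can look alike after three days, probably because fatally damaged cells have yet to die.

Here an impaired mouse may have yet to close its legs. The standard 10–30 seconds, adequate for severe disease, would underestimate impairment in both sexes and could conceal any difference between them.

Mild neuropathy can leave the hindlimbs spread for the first minute or two, with gradual closure afterwards, whereas most wild types stay spread for six minutes. I would therefore obtain ethical approval to film each mouse for six continuous minutes on a fixed support, stopping for distress. Using landmarks chosen beforehand, I would average the angle between the hindlimbs over 1–2 minutes and over 4–5 minutes. With each mouse as one observation, I would test whether the late gap between carriers and wild types differs by sex.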